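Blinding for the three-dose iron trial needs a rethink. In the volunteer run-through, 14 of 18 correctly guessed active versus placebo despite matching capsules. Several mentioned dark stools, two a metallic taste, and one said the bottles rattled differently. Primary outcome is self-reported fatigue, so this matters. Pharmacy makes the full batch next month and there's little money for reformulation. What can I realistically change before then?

Fix the bottles, keep the formulation, and plan for some unblinding. Dark stools are probably the main leak and the hardest to close cheaply. Eighteen people is a small sample, but 14 correct plus those explanations is enough to act on. First check whether those reporting dark stools were on iron and account for most correct guesses.

Ask pharmacy to match capsule weight, fill, count and bottles, adding cotton wadding or using blister packs. Everyone should take the same number of capsules, whatever their dose. Have a few colleagues try sorting coded bottles by sound, weight and smell. For the taste, use opaque capsules free of surface powder, swallowed whole with water, although that won't stop an aftertaste from reflux.

For the stools, ask now for a quote on adding a darkening agent to the placebo. Activated charcoal is the obvious candidate, but it can bind medicines, may not match iron at a small dose, and needs approval. I'd adopt it only if pharmacy is satisfied and a week's pilot looks convincing. Avoid bismuth, which has its own gut effects, and low-dose iron, which could treat your controls. Whatever you choose, tell everyone in identical words that bowel changes and altered taste can occur but don't reliably reveal their group, keeping the safety advice about tarry stools.

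The cheapest protection is in the protocol. Collect fatigue scores before any side-effect questions, through a form or a separate blinded assessor, and conceal blood results. Add haemoglobin, ferritin and, if affordable, a walk test as supporting outcomes. Record treatment guesses and reasons at about two weeks and at the end, since late guesses may reflect real benefit, and report Bang's index by arm.

If the stools can't be masked, go ahead and report that limitation. Prespecify a dose-response comparison among the iron arms, where blinding should hold better, and test whether benefit is greater with lower baseline ferritin, which expectation alone would struggle to explain.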